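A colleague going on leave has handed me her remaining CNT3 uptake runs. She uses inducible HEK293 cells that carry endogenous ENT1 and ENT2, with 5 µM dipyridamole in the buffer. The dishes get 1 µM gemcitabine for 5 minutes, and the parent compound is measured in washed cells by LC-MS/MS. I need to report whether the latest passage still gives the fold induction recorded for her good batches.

Is dipyridamole a concern here? It can be with unlabelled uridine, where the instrument also measures the cells' own pool and blocking exit may inflate the uninduced signal. But my analyte is gemcitabine, which cells don't make, so there is no native pool to trap. Blocking both ENTs should help by limiting background entry and the loss of accumulated drug. I'll keep her conditions, run the routine blanks, normalise to protein, and divide induced by uninduced uptake. Then I'll judge that ratio against her good batches.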